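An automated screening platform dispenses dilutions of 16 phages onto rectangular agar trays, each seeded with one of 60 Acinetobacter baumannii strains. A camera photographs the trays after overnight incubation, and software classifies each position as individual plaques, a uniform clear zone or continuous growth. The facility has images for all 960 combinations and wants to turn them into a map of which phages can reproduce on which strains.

The camera records a plaque only when a phage both reproduces and spreads visibly through cells on agar. Plaques therefore imply reproduction, but their absence cannot exclude it, particularly in broth, where A. baumannii can behave differently. Uniform zones are ambiguous because concentrated lysate can clear cells without multiplying. Turbidity readings also fall short, since a culture can grow normally while releasing phage.

We must therefore count progeny from liquid culture, using another strain on which the phage does plaque.

To distinguish progeny from input, let P0 be the starting titre. Without reproduction, k hundredfold transfers give

P ≤ P0/100^k.

One plaque in a 5 µl spot represents 200 PFU/ml. Choosing P0 = 10^4 PFU/ml and k = 2 leaves at most 1 PFU/ml, so a sustained, readily countable titre requires new phage.

Hence, for every combination lacking plaques, shake triplicate broth cultures with that dose at 37°C for three days, transfer 1:100 daily, and titre the filtrates. Accept reproduction when phage persists and the final phage-only and bacteria-only controls are blank. Accept a negative only if a known host amplified the phage.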